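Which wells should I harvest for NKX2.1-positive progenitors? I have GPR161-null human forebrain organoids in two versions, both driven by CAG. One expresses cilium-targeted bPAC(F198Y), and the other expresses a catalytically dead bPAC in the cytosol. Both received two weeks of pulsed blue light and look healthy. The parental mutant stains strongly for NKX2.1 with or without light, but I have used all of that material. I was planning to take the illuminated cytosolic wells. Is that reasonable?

Yes, take those wells. An illuminated cytosolic line becomes a poor source of ventral cells when it strongly expresses a working cyclase, because prolonged cAMP production can suppress the ventralisation caused by GPR161 loss even from outside the cilium. Your cytosolic protein is catalytically dead, so it makes no cAMP however long you illuminate it. Your parental staining also shows that the light itself leaves ventral identity intact. Expect these organoids to resemble the parental mutant, do your routine NKX2.1 stain on a sibling, and harvest as planned.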